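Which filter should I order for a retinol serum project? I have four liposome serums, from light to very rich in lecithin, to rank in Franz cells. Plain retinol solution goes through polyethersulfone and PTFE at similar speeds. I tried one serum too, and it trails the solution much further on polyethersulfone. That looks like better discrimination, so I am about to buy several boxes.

Hold the order. The filter itself may create that gap by holding liposomes, and the effect can change with lecithin content enough to reorder your serums. Matching solution rates cannot exclude this.

Run all four, especially the richest, plus solution on both materials, with matched pores and about six replicates. Compare rate, lag and retinol extracted from the used filters. If the between-filter rate ratio varies among serums beyond scatter, at least one filter is shaping your comparison. Drop any that combines slower release with longer lag and more retained retinol.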